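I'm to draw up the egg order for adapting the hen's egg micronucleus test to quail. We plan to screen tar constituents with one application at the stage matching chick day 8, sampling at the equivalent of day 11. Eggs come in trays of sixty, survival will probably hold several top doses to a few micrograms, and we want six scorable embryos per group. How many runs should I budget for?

Those top doses are set by lethality. If an organism dies before it receives enough to respond, a blank result says little, however well I replicate it. I could end up clearing genotoxic constituents simply because they kill young embryos.

In hen's eggs this does happen, so a negative with strong toxicity below 1 mg/egg needs retesting with one day-9 dose, still sampled on day 11. Two- to tenfold more may then be tolerated, though examples are few and nobody knows why. Repeated dosing has shown no detection advantage.

For quail this is only a suspicion, and I can't assume the threshold transfers. I'll budget a benzo[a]pyrene pilot at both equivalent stages, with separate range-finding that takes the later stage past ten times the earlier limit. If later dosing reveals micronuclei that earlier dosing misses, each highly toxic negative gets two extra runs: a new range-finder, then three doses with controls, allowing up to 18 eggs at toxic doses.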